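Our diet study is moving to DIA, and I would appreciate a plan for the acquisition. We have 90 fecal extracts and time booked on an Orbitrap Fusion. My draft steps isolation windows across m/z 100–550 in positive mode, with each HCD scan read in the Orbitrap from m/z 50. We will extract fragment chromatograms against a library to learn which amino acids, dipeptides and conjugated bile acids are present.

A quick run of that draft could report bile acids as missing when they are present, while convincing amino acid matches reassure you. On a Fusion, fragments beyond approximately five times the scan's first mass can be detected weakly, in DIA as in DDA. The Q Exactive habit of starting at 50 leaves good coverage only to about 250, below many useful bile acid fragments.

Make 85 your general starting point, for coverage to roughly 425. Give windows below about 250 an additional scan or injection from 50 to retain small amino acid ions. For the highest windows, divide the heaviest necessary fragment by five. An ion near 480, for example, suggests trying 100.

Validate this arrangement yourself, since other laboratories have had mixed outcomes. Measure an amino acid, a dipeptide and a conjugated bile acid from 50, 70, 85 and 100 without altering collision energy or ion filling. Select the lowest starts that maintain the absolute intensities of the heavy ions you need. Only afterward adjust energy, and review the bile acid library matches as their own group.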